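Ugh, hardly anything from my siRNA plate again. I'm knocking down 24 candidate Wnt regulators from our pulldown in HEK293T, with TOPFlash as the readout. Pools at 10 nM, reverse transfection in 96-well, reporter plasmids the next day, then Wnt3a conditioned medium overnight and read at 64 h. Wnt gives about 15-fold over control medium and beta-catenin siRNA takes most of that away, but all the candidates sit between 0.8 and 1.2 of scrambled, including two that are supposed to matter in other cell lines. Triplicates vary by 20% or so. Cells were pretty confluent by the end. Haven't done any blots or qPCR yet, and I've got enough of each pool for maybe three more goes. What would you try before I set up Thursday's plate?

Check knockdown and titrate the Wnt before spending another full plate. My best bet is partial knockdown masked by a strong stimulus. Beta-catenin shows that delivery works, but modulators usually need deeper depletion and give smaller effects.

1. The Wnt may be saturating. Try twofold dilutions of conditioned medium on reporter-only cells, and pick one giving a third to half of the maximum. This costs no siRNA.

2. Protein may persist, since Wnt goes on at only about 48 hours. Run qPCR on your two expected regulators and a few others, looking for at least 70% knockdown. If it's poor, try 20 to 25 nM. If it's good, delay Wnt until 72 hours, and blot where you can.

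3. Crowding and noise may hide modest effects, as 0.8 to 1.2 is within your scatter. Seed about half as many cells, normalize to Renilla, avoid edge wells and spread at least six scrambled wells around. Add LRP6 siRNA as a more realistic positive control.

4. Some candidates may be unexpressed or covered by paralogs, which public HEK293T expression data will help flag.

If the checks can't be done by Thursday, run just the two expected regulators and controls. Should verified knockdown still do nothing at low Wnt, move to paralog co-knockdown, CRISPR or overexpression, bearing in mind that many pulldown partners won't regulate signaling.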